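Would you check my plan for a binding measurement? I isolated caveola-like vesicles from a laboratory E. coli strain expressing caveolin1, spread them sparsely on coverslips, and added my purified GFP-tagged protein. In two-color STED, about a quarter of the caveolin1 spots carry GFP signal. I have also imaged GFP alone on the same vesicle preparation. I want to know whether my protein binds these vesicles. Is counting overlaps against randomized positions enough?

Yes, together with your GFP control. Overlap becomes misleading in animal cell membranes, where caveolae often lie next to clathrin structures and pick up their signal, making a clathrin stain necessary. Your vesicles come from E. coli, which has no clathrin, so keep your two-color design.

Set one background threshold, score each separate vesicle, and calculate the positive fraction. Compare it with randomized positions and GFP alone, then repeat with independent preparations. A consistent excess over both supports binding to the vesicles, even if only a quarter are occupied.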